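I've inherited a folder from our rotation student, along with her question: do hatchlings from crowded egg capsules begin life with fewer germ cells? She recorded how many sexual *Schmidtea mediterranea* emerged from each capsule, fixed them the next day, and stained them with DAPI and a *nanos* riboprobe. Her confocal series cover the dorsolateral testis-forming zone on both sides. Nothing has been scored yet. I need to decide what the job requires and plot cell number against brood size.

Do I have to go back to the bench? I remember that *nanos* overstates germ cell numbers at this age in the anteroventral, ovary-forming area. Most positive cells there are *piwi-1* negative and likely somatic, which is why female counts call for double labeling.

Her series cover the testis-forming zone, though. Practically all *nanos* cells in that territory have *piwi-1* as well, so another channel would select the same cells. I can score the folder as it is, without any scaling.

What I need is ordinary careful counting. I'll have the filenames coded, follow each labeled cell through neighboring slices to avoid entering it twice, and sum both flanks for each hatchling. Siblings share a capsule and aren't independent, so I'll average within capsules before regressing cell number on brood size.

The figure will have one point per capsule, with the fitted slope and its interval. Its legend will specify male germ cells, since those are what she imaged. I can start this afternoon.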